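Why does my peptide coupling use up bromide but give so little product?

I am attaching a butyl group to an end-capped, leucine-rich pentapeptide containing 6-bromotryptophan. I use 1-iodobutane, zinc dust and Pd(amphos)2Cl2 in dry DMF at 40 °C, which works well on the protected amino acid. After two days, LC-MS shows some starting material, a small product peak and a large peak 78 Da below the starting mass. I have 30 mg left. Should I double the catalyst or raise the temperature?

Change the solvent first. That lighter peak is peptide with hydrogen in place of bromine. Hydrophobic peptides often dissolve poorly in neat DMF, and this goes with stalling and heavy debromination. Your amino acid dissolves readily, so it gave you no warning. Heat and extra reagents are unreliable rescues.

Dissolve the peptide in anhydrous 3:2 DMF/DMSO, look for solids at your working concentration, and degas with argon for 30 minutes. The coupling tolerates DMSO, but keep it the minor component, because neat DMSO tends to give less product, possibly by coordinating the metals.

Under argon, combine 4.4 equivalents of acid-washed, dried zinc with 10 mol% catalyst. Add solvent, four to five equivalents of iodobutane and then the peptide. Purge, seal and stir hard at 40 °C for 24–48 hours.

Integrate product, bromide and debrominated peptide separately at 220 nm, aiming for 80–90% product and under 10% debromination. These ratios rest on limited evidence, so try a small 3:1 reaction alongside. It can work even with some solid remaining.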